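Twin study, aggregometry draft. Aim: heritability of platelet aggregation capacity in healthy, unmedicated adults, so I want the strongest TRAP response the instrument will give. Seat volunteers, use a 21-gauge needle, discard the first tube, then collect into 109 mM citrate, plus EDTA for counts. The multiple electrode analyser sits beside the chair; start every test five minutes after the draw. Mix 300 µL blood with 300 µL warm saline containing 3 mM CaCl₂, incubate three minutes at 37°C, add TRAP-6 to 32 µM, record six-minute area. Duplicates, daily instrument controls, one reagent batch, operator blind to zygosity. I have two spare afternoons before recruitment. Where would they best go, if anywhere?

TRAP-6 at 32 µM is a strong, near-saturating stimulus, so an agonist titration is unlikely to add much. Citrate lowers free calcium, but the calcium-containing diluent partly restores it and is a conventional pairing for this test. The needle and discard tube limit collection artefacts, while duplicates, daily controls, one batch and blinding cover the main analytical risks. The EDTA sample allows platelet count to be considered separately.

The five-minute start is less secure. These volumes, concentrations and incubation times were established for blood that has stood after collection, usually for at least half an hour. During that interval, short-lived endothelial inhibitors such as prostacyclin decay, their signalling within platelets subsides, and transient disturbance from venepuncture settles. A bedside analyser removes the wait that ordinary sample handling supplies automatically. Five minutes plus three of incubation may not be enough, so the freshest blood may give a smaller response than rested blood. A strong agonist could override much of this effect, but that cannot be assumed when the aim is maximum capacity.

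Identical timing for everyone does not remove the risk, because people may differ in both initial suppression and recovery rate. If those differences are random, they will dilute heritability. If they are familial, they will enter the twin correlations as though they were aggregation capacity. Duplicates would share the same bias, and instrument controls would not register it.

The two afternoons are best spent on a timing comparison in about six volunteers. Each draw should supply separate citrate tubes, held undisturbed at room temperature and tested in duplicate at 5, 30 and 60 minutes, with everything else unchanged. Comparing areas within donors will show whether the response is still rising and whether their ranking shifts. If the five-minute values match the later ones within duplicate error, or exceed them, the draft can stand. If they are lower or more erratic, the protocol should adopt the earliest time on the plateau as a fixed rest for every twin.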